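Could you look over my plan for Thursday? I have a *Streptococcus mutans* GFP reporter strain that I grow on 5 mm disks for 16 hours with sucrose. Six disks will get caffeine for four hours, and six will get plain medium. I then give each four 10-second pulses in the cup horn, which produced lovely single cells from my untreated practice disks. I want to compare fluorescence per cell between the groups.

Set the pulse count using caffeine-treated disks first. Four hours of caffeine can toughen the biofilm, apparently because the induced lectin GbpC ties cells to existing glucans. Four pulses will probably leave clumps, and excluding those could discard your brightest cells.

Try 4, 8, 12 and 16 ice-cold pulses, with 10-second rests, on spares from both groups. In three or more fields each, measure the share of cell area in objects bigger than pairs. Give every disk the fewest pulses that make this share similarly low in both groups, provided control fluorescence and viability hold steady.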